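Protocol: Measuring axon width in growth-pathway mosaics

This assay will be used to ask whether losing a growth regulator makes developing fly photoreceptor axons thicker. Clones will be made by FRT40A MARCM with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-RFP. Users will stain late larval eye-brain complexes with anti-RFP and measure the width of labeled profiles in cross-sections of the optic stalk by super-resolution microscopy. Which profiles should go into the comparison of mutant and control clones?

1. Take an overview of disc, stalk and lobe, because a cross-section hides where profiles originate. Bolwig's nerve shares the stalk and can stain despite Gal80 in GFP-marked MARCM. That is untested for these RFP stocks, so look for it.
2. Omit any bundle that runs from the mouth-hook side across the disc without cell bodies there. Measuring this nerve could make a normal bundle count as a thickened mutant axon.
3. Retain the preparation, since nerve labeling alone does not show that repression has failed throughout.
4. Measure only profiles that connect to RFP-positive disc cell bodies, as that connection ties them to a clone.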